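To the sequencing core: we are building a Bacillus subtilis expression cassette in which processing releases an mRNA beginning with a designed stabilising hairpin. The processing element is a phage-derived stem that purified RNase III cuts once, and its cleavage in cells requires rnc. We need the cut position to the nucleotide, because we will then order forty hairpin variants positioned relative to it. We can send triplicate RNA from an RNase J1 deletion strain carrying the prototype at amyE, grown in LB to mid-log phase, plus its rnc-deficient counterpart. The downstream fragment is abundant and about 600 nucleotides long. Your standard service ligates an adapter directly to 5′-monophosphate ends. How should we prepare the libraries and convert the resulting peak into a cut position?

Your fragment is abundant, and RNase III leaves a 5′ monophosphate on its downstream product, so the chemistry suits direct ligation. The question is whether the end we capture is still the end the enzyme made.

Reading a ligation junction as a cut site requires that nothing trims the RNA afterwards. In Bacillus, RNase J1 can do exactly that, stalling at a hairpin and leaving a sharp, rnc-dependent peak in the wrong place. Your deletion removes that main concern. RNase J2 remains, but it is a much weaker exonuclease, so I would not build another mutant. Trimming from the 3′ end cannot move the junction.

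The transcription start should not confuse us either. Triphosphate ends will not ligate, and any converted to monophosphates in the cell will map upstream and persist without rnc. The deletion strain's poor growth may change abundance, but is unlikely to move a cut specified by the stem. Nor should you apply the familiar two-nucleotide stagger, which relates cuts on opposite strands. You have one cut, and we are reading its product directly.

Structure could matter more, because a paired 5′ end ligates poorly and a rare, more accessible end could be overrepresented. Abundance gives us plenty of material but does not remove that bias. Length matters only if we use a small-RNA size selection, which would discard your fragment.

I would use the standard ligation on total RNA from both strains in triplicate, without pyrophosphatase, kinase or prior fragmentation. Then reverse transcribe from a cassette primer about 150 nucleotides downstream, amplify, and map to the full cassette. Take the dominant rnc-dependent peak, call the first base after the adapter the first base of the released mRNA, and place the cut immediately before it, with no offset. As two precautions, heat-denature the RNA before ligation, and confirm the end by primer extension beside a sequencing ladder before ordering the variants. I am fairly confident that the two positions will agree to the nucleotide.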